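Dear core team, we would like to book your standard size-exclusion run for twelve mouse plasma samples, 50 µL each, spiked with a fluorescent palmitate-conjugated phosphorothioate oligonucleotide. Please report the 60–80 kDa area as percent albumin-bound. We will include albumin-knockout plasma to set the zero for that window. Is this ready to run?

Thank you for the details. Both your measurement and your zero depend on a retention window belonging to one substance. Anything else eluting there is silently added to the total. Arginine assays suffer this way when unwashed glass vials contribute a peak at almost the same time, probably from the glass surface.

In your samples, other binding proteins would inflate the raw albumin figure. Subtracting the knockout would then overcorrect, because those proteins can take up probe that albumin normally holds.

On the limited evidence available, this conjugate stays mainly at 60–80 kDa without albumin, and little reaches lipoproteins. Histidine-rich glycoprotein may carry it by binding the oligonucleotide itself.

We can run the samples, but will report "60–80 kDa-associated" with no subtraction. Please add free-probe and unconjugated controls. To estimate albumin's share, compare concentration divided by Kd for albumin, that glycoprotein, transferrin and lipoproteins, and confirm the assignment by selective depletion and add-back.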